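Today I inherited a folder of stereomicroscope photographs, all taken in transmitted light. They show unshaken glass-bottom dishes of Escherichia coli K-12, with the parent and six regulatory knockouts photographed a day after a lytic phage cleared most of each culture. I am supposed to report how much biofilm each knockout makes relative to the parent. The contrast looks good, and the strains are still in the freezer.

Lysed cultures of matrix-deficient bacteria can contain big clumps that need no matrix and are missing from the parent. A stereomicroscope shows those as dark too, so my instinct to capture everything could hide a knockout's defect. I don't know whether K-12 does this, so I'll photograph a strain lacking matrix synthesis genes, with and without phage. If its clumps exceed the parent's colonies in size, I'll set an area ceiling between them for every dish, then check that fresh infected control dishes score almost nothing. If sizes overlap, I'll label the matrix.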